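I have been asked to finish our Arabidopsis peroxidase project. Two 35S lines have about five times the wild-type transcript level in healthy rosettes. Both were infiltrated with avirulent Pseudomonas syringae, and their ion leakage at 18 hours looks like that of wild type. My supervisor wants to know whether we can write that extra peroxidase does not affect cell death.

That fivefold figure comes from healthy leaves, but the leakage comes from infected ones. Within a day of infiltration, 35S output can fall, persist or rise. Labs disagree for unknown reasons, so I must test our lines. Native gene induction could also erase the advantage.

I will split 18-hour leaves between leakage and expression assays, measuring total peroxidase transcript and protein against infection-stable references. Dividing infected transgenic by infected wild type gives overexpression, while dividing by time-matched mock transgenic gives retention. Unless an excess remains, we have not tested extra peroxidase at that time.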